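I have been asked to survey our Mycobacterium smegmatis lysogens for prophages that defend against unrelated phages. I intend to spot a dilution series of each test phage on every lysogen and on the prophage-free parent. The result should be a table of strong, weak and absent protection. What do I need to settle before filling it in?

My weak and absent calls would all rest on lawns. Induced BstA in E. coli often protects better in liquid, which gives me reason to check these lysogens without assuming they do too. I'll take a strong, a weak and a negative pair, splitting three independent cultures of each between plaque counts and broth infections. I'll titer at 2 and 4 hours, later if phage barely multiplies on the parent, and compare fold reductions against that parent. Clearly greater protection in broth for any pair means both assays throughout. Otherwise, I'll plate the collection and confirm only key weak or negative entries in broth.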